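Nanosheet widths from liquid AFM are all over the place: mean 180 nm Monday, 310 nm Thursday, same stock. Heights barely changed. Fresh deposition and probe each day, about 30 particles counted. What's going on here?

Most likely you sampled different parts of a broad size distribution. Sheets settle and associate between uses, and each deposition captures a different selection, while their thickness stays the same. These are the causes I'd consider, in order:

- Sampling and deposition may have differed. Large sheets settle faster, and 30 particles from one or two fields can be quite unrepresentative. Resuspend the stock the same way each time, pipette immediately, and fix the dilution, adsorption time and rinse. Keep any sonication identical, because it breaks sheets.
- Sheets may be joining edge to edge or growing in storage. Look for seams and notched outlines in Thursday's images. Deposit more dilutely to separate touching sheets, and compare a fresh batch if widths keep rising.
- The measurement may have changed. Pixel size, thresholds and the direction of a profile across an elongated sheet all matter. Reanalyse both days with one rule, such as minimum Feret width at half height.
- The probe may contribute, but ordinary tip broadening on a sheet 5 nm thick is only about 20 to 30 nm. Explaining 130 nm would take a badly fouled or double tip, so look for repeated shapes or ghost edges and replace the probe if you find them.

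Start by plotting the individual widths you already have, grouped by field. Similar medians with a few giants on Thursday suggest sampling or aggregates. If even the smallest objects and debris gained about 130 nm, suspect the tip.

Next session, make three depositions from the well-mixed stock and image them with one probe. Measure at least 100 isolated sheets per deposition across five preselected fields, using 5 µm scans at 512 pixels or more, and report the median and interquartile range for each. If they vary as much as Monday and Thursday did, the preparation is responsible. If they agree, repeat a few days later to test for ageing, with TEM as an independent check if needed.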